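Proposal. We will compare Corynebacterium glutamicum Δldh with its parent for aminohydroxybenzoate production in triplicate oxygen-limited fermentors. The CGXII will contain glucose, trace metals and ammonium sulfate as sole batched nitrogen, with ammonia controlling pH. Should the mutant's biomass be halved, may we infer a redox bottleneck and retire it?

Review. You would be inferring inability from one abbreviated medium, where an unmet nutritional need looks just the same. Erwinia bacteria in yeast paste repel fly larvae on nutrient agar but not on plain agar, probably because the yeast alone feeds them inadequately. Your counterpart to plain agar is CGXII lacking urea, and it could cost you your best strain.

Under your conditions, adding urea lifts Δldh growth from about half to near the parent's level, by an unproven mechanism. Please run both strains with and without 5 g/L filter-sterilised urea before making the redox claim. Shortlist on titre per dry biomass, with absolute titre alongside. The slow strain may well win, so retire nothing until both have been compared in fed-batch with urea.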